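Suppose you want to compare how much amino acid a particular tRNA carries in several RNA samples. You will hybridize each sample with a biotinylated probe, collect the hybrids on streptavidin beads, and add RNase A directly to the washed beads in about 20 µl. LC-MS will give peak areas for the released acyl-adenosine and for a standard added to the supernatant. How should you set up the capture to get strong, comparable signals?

The usual approach is to add beads generously, which assumes that they affect only capture. Follow the product to the detector, however, and another factor appears:

Signal ∝ charged tRNA supplied × fraction captured × fraction recovered as free product.

Once the beads can bind all the probe, more beads have little to add to capture, yet they remain in the digest. Doubling them at that point costs about 60% of the signal. Whether they hinder cleavage or retain product is unknown.

Now consider the calculation:

Normalized signal = (summed 2′ and 3′ isomer areas ÷ standard area) × (supernatant volume ÷ aliquot volume).

The standard enters after the beads leave, so the loss never cancels. Unequal bead masses can therefore look like unequal charging.

It follows that your starting mass should just cover probe amount divided by rated capacity per milligram. The penalty is established only for *E. coli* phenylalanine tRNA on one bead product, so split one preparation between that mass and double, in replicate. Keep the mass with more normalized signal, supply more RNA if peaks are weak, and fix both amounts across samples.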